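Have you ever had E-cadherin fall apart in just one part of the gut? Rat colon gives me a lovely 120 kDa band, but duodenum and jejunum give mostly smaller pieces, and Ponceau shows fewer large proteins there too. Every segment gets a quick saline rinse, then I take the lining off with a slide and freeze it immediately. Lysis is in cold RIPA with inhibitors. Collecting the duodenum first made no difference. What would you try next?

That pattern points to digestion by pancreatic proteases, which are much more active in duodenum and jejunum than in colon. E-cadherin is sensitive to trypsin, and your Ponceau shows that other proteins are suffering too. Scraping mixes enzymes left in the mucus with broken cells, and digestion resumes on thawing in RIPA, so collecting sooner wouldn't help.

I'd skip the slide and denature the tissue as it thaws:

- Flush with ice-cold saline containing 1 mM freshly added PMSF, open the segment, and wash it through two or three changes.
- Blot and snap-freeze intact pieces, then grind them under liquid nitrogen.
- Add about 50 mg of frozen powder to 1 mL of 2 to 4% SDS in 50 mM Tris, pH 6.8, already at 95 °C. Mix immediately and heat for five minutes, since slow warming lets proteases attack unfolded proteins.
- Sonicate, spin at room temperature and measure by BCA before adding reducing agent.

Run this beside your usual scrape from adjacent jejunum. The 120 kDa band and large Ponceau bands should return together. Whole wall includes muscle, so use an epithelial reference such as keratin 8 when comparing samples.

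You can check the diagnosis today by mixing existing colon and duodenal lysates for 30 minutes, both on ice and at 37 °C, with colon-only controls. Loss of the colon band in the mixture shows protease activity, and loss on ice shows that it matters under your lysis conditions.

If you need epithelium alone or a native lysate, release the cells with cold EDTA and wash them well before lysis. Include PMSF and 0.1 mg/mL soybean trypsin inhibitor throughout, because removing calcium makes E-cadherin easier to cleave. If even hot SDS fails, homogenise frozen powder in cold 10% TCA, wash the pellet with acetone and dissolve it in SDS buffer.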